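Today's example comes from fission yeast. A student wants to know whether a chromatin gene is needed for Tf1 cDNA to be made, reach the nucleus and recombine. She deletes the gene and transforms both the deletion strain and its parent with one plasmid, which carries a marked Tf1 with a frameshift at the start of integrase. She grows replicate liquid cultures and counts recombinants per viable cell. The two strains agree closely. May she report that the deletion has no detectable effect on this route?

Anyone who hurried to call this mutant a third short would be inventing a defect. That shortfall arises when a mutant carrying intact integrase merely matches a frameshift control. Integrase protein raises recombination even without catalysis, so such a mutant needs a stable, catalytically dead integrase as its reference. But look at her plasmid. Both strains carry the frameshift, so neither gets any help from the protein. She should simply divide the deletion's frequency by the parent's and report the ratio with its uncertainty. Her conclusion stands.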